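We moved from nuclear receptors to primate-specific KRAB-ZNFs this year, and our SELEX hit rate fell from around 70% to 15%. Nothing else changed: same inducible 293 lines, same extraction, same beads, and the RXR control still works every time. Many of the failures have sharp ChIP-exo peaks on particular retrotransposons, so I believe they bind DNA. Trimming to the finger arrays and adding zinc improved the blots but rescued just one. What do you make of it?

My best bet is the protein source. C2H2 finger arrays often fail in SELEX from 293 lysate, even with good blots, and tend to work much more often from wheat germ extract, possibly because it lacks competing human chromatin and partners. RXR shows that the workflow runs, but doesn't test this.

First, make five or six failures and a KRAB-ZNF that worked as eGFP fusions in an SP6 wheat germ system. Select with zinc alongside matched lysate preparations, and switch if you get more reproducible motifs.

Long arrays can also need sites too rare to enrich from a random library. Try remaining failures in a pull-down with qPCR, comparing a 100 to 200 bp ChIP-exo peak fragment with a version scrambled at the summit. Include methylated versions and your working KRAB-ZNF.

1. If the natural site binds, the library or stringency is probably responsible. Select from fragmented genomic DNA, or a partly randomised retrotransposon site. Use gentler washes and less competitor, and check that your random region is long enough, ideally 40 bases.
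2. If neither version binds, suspect inactive protein. Remove EDTA throughout and keep fresh reducing agent present.
3. If only methylated DNA binds, treat the library with M.SssI before every round, because PCR erases the mark.
4. If nothing restores binding, consider a missing partner or indirect recruitment, although sharp, protein-specific peaks make this less likely.

Meanwhile, derive motifs from the ChIP-exo data, comparing bound and unbound copies of the same repeat subfamily so that shared ancestry doesn't masquerade as specificity. Agreement with finger-based predictions and a mutated-site test may give you enough without SELEX.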